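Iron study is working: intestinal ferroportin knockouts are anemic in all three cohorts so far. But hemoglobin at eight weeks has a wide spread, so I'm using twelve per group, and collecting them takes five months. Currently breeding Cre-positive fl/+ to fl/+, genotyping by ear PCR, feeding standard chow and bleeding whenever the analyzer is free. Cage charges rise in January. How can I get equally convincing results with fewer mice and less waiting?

Change the cross first, because it yields only one knockout in eight pups. Mating Cre-positive fl/+ males to Cre-negative fl/fl females gives one in four, plus as many Cre-negative fl/fl littermate controls. You should already be producing those females. Six to eight trios set up together should give roughly 70 to 100 pups, or about 20 knockouts, ready to bleed around three months from now.

Then reduce the spread, tackling these in order:

- Standardize the bleed. Use a fixed age within two or three days, the same two-hour morning window and one site and operator. Collect free-flowing blood into EDTA, mix immediately and reject clots. Book the analyzer, or refrigerate samples and run them within 24 hours.
- Control iron intake. Chow is iron-rich and varies between lots, so reserve one lot for dams and offspring and wean at a fixed age. A purified diet with about 50 ppm iron is more reproducible, but could deepen the anemia considerably, so pilot it with welfare monitoring.
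- Account for sex and litter in the analysis, since both affect iron status.
- Check deletion. Ear PCR does not show how complete it is in the gut, so save duodenum for ferroportin staining or qPCR. Some Villin-Cre lines, such as Tg(Vil1-cre)20Syr, can leave undeleted patches that could keep absorbing iron. This varies between labs and floxed alleles, so stain Swiss rolls from a few current knockouts before expanding. If patches track with milder anemia, consider Villin-Cre 1000 (JAX 021504), though switching takes months, needs the same check and could deepen the anemia. Add a deleted-allele PCR on ear DNA to catch germline recombination.

To see which matters most, plot your existing hemoglobins by sex, litter, age and bleed date, and run a few duplicate samples. Poor duplicates point to handling, while spread confined to knockouts suggests variable deletion or iron stores.

Recalculate group size from the remaining variation. At 80% power and a two-sided 5% level, six per group detects a difference of about 1.8 standard deviations, and nine detects 1.4. Fix the number beforehand, and collect MCV and liver iron as supporting evidence.

If breeding still limits you, Cre-positive fl/fl sires maintained on injected iron give 50% knockouts with fl/fl females, but need veterinary approval and a fertility check.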